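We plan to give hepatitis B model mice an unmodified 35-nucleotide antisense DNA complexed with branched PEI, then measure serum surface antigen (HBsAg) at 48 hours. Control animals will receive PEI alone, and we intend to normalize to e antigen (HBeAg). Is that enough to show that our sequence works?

No. PEI complexed with short non-targeting DNA lowers HBsAg in mice, and HBeAg falls too, so abandon that normalization. In HepAD38 cultures, DNA of your length with branched PEI roughly halves HBsAg, while either ingredient alone does nothing. X-tremeGENE 9 and One-step DNA Transfecter avoid this in those cultures, but that advice is for cells.

For your animals, add a non-targeting complex matched in length, strandedness, chemistry, dose and PEI ratio. A fall relative to PEI alone at 48 hours reveals sequence-independent suppression. Try that matched group first as your baseline.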